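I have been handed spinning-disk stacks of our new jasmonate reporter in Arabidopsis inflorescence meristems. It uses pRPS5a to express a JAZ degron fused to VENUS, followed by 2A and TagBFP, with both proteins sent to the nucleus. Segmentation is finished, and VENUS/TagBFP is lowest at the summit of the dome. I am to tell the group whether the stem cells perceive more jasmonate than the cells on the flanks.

Our degron is new, but the backbone is pRPS5a-driven VENUS-2A-TagBFP, which reads low at the meristem center even without a degron. I could mistake that for jasmonate perception. I need a matching nondegradable line, imaged with the same spinning-disk settings, to map the baseline. For each plant I will divide central VENUS/TagBFP by peripheral VENUS/TagBFP, then divide the sensor mean by the control mean, bootstrapping plants from both lines. Only a quotient convincingly below one supports stronger stem-cell signaling. Until then, I can report a dip of unknown meaning.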